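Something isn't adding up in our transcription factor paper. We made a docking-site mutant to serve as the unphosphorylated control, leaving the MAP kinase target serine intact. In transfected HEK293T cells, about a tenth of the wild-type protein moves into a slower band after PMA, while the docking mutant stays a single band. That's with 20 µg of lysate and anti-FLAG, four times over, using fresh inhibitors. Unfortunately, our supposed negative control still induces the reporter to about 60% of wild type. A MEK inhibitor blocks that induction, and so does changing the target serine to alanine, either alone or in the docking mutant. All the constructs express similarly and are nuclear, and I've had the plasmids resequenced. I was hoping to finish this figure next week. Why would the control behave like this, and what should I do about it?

Your docking mutant is very probably still phosphorylated. Losing docking usually reduces kinase efficiency without abolishing it, especially with overexpression and strong PMA stimulation, and your induction still needs both MEK and the serine.

The blot could easily miss this, since a wild-type shift shows only that you can detect wild-type levels. Only 10% of wild type shifts, so a proportional response would mean about 6% of the mutant, and much less if the reporter saturates.

This week, I'd do the following:

- Immunoprecipitate FLAG from 0.5 to 1 mg of lysate, with phosphatase inhibitors, after 15 to 30 minutes of PMA. Compare wild type, docking mutant and double mutant, including unstimulated and MEK-inhibited samples.
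- Probe half with a phosphosite-specific antibody or a phospho-MAPK-substrate antibody matching your site, and half with anti-FLAG to check recovery. Even a weak induced signal confirms it, if it's reproducible and lost with both the alanine substitution and the inhibitor.
- If no antibody works, try a 25 to 50 µM Phos-tag gel with a lambda phosphatase control, soaking it in EDTA before transfer. Targeted mass spectrometry is the fallback.
- Titrate down the plasmid and PMA, which should widen the reporter difference if saturation is hiding it.

Only if sensitive detection finds nothing, with comparable recovery and a clear wild-type signal, would I pursue a MEK-regulated partner, with the serine needed for another reason.

For the figure, use the serine-to-alanine mutant as your unphosphorylatable control and call the other "docking-impaired, with no detectable shift." You already have those reporter data, so next week is realistic.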